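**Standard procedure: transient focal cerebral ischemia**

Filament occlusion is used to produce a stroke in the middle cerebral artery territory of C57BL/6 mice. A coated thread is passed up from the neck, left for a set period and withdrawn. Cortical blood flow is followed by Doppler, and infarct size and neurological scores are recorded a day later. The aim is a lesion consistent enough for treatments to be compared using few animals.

Do not close the common carotid, although this is the usual way to deepen ischemia. In about half of C57BL/6 mice, the posterior cerebral artery is unconnected to the basilar and relies on carotid blood. Even temporary closure can add hippocampal and thalamic infarcts, roughly doubling volume and worsening scores. An open carotid works only together with a pterygopalatine tie and a short coating.

1. Anesthetize, give analgesia and take a baseline flow reading. Retract the hyoid gently rostrally with a suture around its tip, at the stylohyoid attachment, to open the field.
2. Ligate and divide the occipital artery and retract the posterior digastric belly laterally, so that you can reach the pterygopalatine artery while avoiding nerves.
3. Double-ligate the distal external carotid and cut between the ligatures. Common carotid entry is quicker but sacrifices the flow you need.
4. Tie the pterygopalatine artery releasably, because its collateral supply makes infarcts inconsistent.
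5. Tension the stump sutures against bleeding and insert a filament with a 1.5 mm coating, 0.23 mm in diameter for 20–26 g mice. Long coatings can seal off the posterior artery themselves.
6. Advance to a sharp Doppler fall and fix the filament at the stump, leaving the common and internal carotids open. Unless flow falls by over 80%, recheck placement and the pterygopalatine tie.
7. Reperfuse at 60 minutes by withdrawing the filament, closing the stump and releasing the tie.
8. At 24 hours, examine posterior sections, since Doppler misses injury there. If you find any, review coating length and carotid patency.
9. Compute 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume to remove the effect of swelling. Expect roughly a quarter of the hemisphere.

The evidence is thin, and not every laboratory finds the same benefit. Confirm it in your own pilot, and size groups from that. Females, other strains, other weights and different durations need fresh validation.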